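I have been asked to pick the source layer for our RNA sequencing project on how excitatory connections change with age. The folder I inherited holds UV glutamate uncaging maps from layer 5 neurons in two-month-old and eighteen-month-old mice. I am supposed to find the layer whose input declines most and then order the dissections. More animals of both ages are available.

I cannot choose yet, because inhibition may change with age too. Each flash drives parvalbumin interneurons, whose early spikes probably keep some excitatory cells quiet. That hides input unequally between layers, so one correction factor won't help, and GABA-A blockade would make the slices epileptiform. I need halorhodopsin in those interneurons, using PV-Cre mice at both ages. I'll map every cell with and without 593 nm light, starting 7 ms before each flash and ending 60 ms afterward, then choose from the silenced maps. Support for this effect is slim, so I'll check silenced-to-control ratios for each layer and age.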